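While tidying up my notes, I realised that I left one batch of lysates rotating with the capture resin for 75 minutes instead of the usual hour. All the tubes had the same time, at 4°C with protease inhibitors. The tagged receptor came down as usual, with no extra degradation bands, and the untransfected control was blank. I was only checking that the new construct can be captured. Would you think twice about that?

No, I wouldn't. An hour is a convenient convention for this sort of capture, and incubations of one to several hours at 4°C with protease inhibitors are routine, so an extra 15 minutes is well within normal practice.

The only things a longer incubation might plausibly add are degradation and nonspecific binding, and you saw no sign of either. The receptor came down as usual, there were no extra bands, and the untransfected control was blank. Every tube also had the same time, so the comparison between them is fair.

You wanted to know whether the new construct can be captured, and it can. Write 75 minutes in your notes, keep the result and carry on with your usual hour next time. There's no need to repeat it.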